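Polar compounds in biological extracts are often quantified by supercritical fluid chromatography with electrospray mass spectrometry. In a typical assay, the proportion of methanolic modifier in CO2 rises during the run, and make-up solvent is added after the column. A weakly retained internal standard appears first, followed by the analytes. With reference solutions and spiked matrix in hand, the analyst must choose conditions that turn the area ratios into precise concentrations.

A hastily developed assay can report fluctuations in the standard as differences between samples. Starting low to retain the standard places it in CO2-rich eluent, where the spray may pulse despite make-up solvent. Retention remains stable, but areas do not. For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²), so a noisy standard limits every result.

Instead, scout to 50% modifier, determine the first analyte's elution composition with allowance for gradient delay, and begin a few points beneath it. An analyte needing 20% suggests a start near 16%.

As the supporting evidence is preliminary, verify the choice with about six spiked matrix injections at both this start and a lower one. Compare the precision of standard areas, analyte areas and ratios, and confirm early resolution. If the standard joins the solvent front or makes the ratios noisier than the analyte areas, select one that elutes among the analytes, labelled if naturally present. This practice does not apply to UV-only detection or to separations that require low modifier levels.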